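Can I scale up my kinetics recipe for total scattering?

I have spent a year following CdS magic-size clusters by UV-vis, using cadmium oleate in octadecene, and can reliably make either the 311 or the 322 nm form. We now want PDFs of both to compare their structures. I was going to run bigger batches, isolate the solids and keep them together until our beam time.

Keep oleate for kinetics, but build these batches with phenylacetate. Isolating oleate clusters sometimes produces normal quantum dots, even from a spotless solution, and their longer-range correlations distort the PDF. Also reconsider shared storage. Temperature alone interconverts the solids, toward 311 nm at 15 °C and toward 322 nm at 50 °C. Control it separately for each while drying, storing and scanning, and keep the wait short. Reports on the ligand swap are mixed, so redisperse a little final powder and confirm that its band is unchanged, with no new absorption further red.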